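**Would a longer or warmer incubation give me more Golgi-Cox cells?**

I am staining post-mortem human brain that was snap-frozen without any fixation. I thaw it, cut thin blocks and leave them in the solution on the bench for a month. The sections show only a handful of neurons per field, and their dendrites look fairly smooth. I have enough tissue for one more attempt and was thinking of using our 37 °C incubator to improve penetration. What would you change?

Go colder. Your thawed tissue is probably digesting itself before the stain reaches it, and the incubator would accelerate that. Chill the solution first, drop in 3 mm blocks while they are barely thawed, and leave the jar in ice water, away from light, for 30 days. Keep adding ice, and swap in cold solution on days 1, 8, 15, 22 and 28. You may get several times as many neurons and far more spines, though with somewhat shorter visible dendrites. This is only lightly tested outside cerebellum, so keep one small bench piece for comparison.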